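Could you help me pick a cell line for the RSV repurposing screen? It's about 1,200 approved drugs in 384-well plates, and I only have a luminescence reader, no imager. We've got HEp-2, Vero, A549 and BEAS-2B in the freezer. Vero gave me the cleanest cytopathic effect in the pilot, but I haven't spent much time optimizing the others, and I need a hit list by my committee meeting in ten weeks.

I'd give HEp-2 two weeks of optimization and keep Vero as the fallback. HEp-2 is human, grows RSV well and is well established for luminescent cytopathic effect screens. Vero makes no type I interferon and activates some prodrugs poorly, so it can miss useful drugs.

1. In weeks 1 and 2, compare both lines in white plates with 2% serum, trying 1,000 to 3,000 cells per well and MOIs of 0.05 to 0.5. Read ATP with CellTiter-Glo on days 4 and 5. Take HEp-2 if Z' reaches 0.5 on two separate runs, and otherwise go with Vero.
2. In weeks 3 and 4, screen in duplicate at 5 to 10 µM, keeping DMSO at or below 0.5%. Include uninfected, virus-only and positive controls (presatovir or ribavirin) on every plate, plus an uninfected library copy for toxicity.
3. In weeks 5 to 8, run dose responses on the best 20 to 30 hits, then confirm reduced virus yield in A549. Both A549 and BEAS-2B suit follow-up better because their cytopathic effect tends to be weaker.

That leaves two weeks spare. The library fills only four plates, so if both lines pass, screening both costs little extra. Use one titered virus stock throughout and thaw a fresh aliquot for each run, because RSV loses infectivity quickly.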